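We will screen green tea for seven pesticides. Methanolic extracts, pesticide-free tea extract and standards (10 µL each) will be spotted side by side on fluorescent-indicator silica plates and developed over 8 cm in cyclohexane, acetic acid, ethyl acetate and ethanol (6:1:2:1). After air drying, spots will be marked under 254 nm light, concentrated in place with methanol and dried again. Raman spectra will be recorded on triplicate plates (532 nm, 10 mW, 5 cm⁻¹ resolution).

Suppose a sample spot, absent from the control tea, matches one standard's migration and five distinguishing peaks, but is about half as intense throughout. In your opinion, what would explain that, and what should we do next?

Let's follow a molecule in that spot. It lands on silica, travels in an acidic solvent for some minutes, dries, sits briefly under ultraviolet light, moves again in methanol and finally meets the laser. Its counterpart in the standard lane goes through the same sequence.

Could its surroundings mislead us? Binding to silica or residual acetic acid can shift bands, and the indicator can add background. However, most solvent leaves during the two dryings, and the standard sits on the same surface. To create a false identification, these effects would have to produce five distinguishing peaks at the right migration distance while sparing the control tea. That is very unlikely.

Could the molecule be damaged along the way? Some pesticides react under 254 nm light, and a focused 10 mW beam can heat a spot containing pigment. We would need the sample to lose about half its material relative to a similarly exposed standard. With brief viewing and no new bands, altered ratios or signs of charring, we have little reason to suspect that. The spectrum indicates that we are measuring the intact compound.

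Finally, our molecule may settle outside the laser's small sampling area. Differences in spot size or focus scale all peaks together and could approach twofold in one reading. They are much less likely to give the same ratio across three plates, so they mainly limit our precision.

The likeliest explanation is that the sample contains that pesticide, with roughly half as much in its spot as in the standard's. We should record a presumptive positive, then calibrate with control tea spiked at several levels and carried through the whole method, averaging across each spot. That accounts for recovery and lets us convert to mg/kg, since half the standard's signal does not itself establish compliance. Any regulatory result should be confirmed by LC-MS/MS or GC-MS/MS.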